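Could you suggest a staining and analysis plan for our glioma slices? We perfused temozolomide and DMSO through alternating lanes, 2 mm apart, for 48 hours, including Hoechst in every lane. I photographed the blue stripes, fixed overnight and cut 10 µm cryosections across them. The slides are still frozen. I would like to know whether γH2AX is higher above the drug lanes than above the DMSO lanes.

Your most important image comes before staining. Hoechst that stayed in stripes through fixation can spread to all nuclei when a section meets liquid, so the finished slide may show widened lanes or none.

1. Bring the slides to room temperature in a closed container with desiccant, and air-dry them away from light.
2. Scan each whole section dry, without buffer, mountant or coverslip. Make sure the outline, delivery surface and bands are visible, and that the bands match your photograph and 2 mm spacing.
3. Stain those sections for γH2AX. DAPI is fine at this point.
4. Register each result to its dry scan using edges and holes, never γH2AX itself.
5. Center equal-sized strips on the dry-image lanes, keeping them much wider than the registration error. Compare γH2AX-positive area divided by tissue area between temozolomide and DMSO.

Before treating the gaps as unexposed, see how far the response extends from an isolated lane at your highest dose. Evidence for the spreading is only qualitative, so also photograph a spare section before and after adding buffer.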